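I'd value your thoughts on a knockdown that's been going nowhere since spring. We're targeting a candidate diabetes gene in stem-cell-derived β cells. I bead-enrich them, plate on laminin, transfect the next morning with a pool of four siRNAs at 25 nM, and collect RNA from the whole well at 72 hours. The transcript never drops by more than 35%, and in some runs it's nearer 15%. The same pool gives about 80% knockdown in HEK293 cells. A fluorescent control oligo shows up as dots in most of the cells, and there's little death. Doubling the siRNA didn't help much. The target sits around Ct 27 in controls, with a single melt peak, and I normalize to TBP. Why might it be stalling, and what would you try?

My best bet is that the siRNA is trapped in endosomes. Dots show uptake rather than cytoplasmic delivery, and your HEK293 result largely clears the pool and assay.

Run a validated HPRT1 siRNA beside your pool and a non-targeting control, harvesting at 72 and 120 hours. If HPRT1 also stalls, fix delivery by reverse transfecting freshly dissociated cells, trying 1, 2 and 3 µl RNAiMAX per well of a 24-well plate at 25 nM. Plate single cells, since clump interiors transfect poorly.

If HPRT1 falls by 70% or more and your target catches up later, simply harvest later. If only your target resists, check for a nuclear transcript pool or a β-cell isoform the siRNAs miss.

Should delivery stay poor, switch to lentiviral shRNA or CRISPRi.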